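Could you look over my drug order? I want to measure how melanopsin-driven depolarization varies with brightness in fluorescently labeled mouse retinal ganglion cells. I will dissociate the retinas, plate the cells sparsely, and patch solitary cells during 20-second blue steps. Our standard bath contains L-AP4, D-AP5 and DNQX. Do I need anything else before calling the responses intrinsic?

Your cells are dissociated, so rods and cones have no synaptic route to them. In intact mouse retina, those three drugs can leave R-type ganglion cells with some OFF input, seen as a sustained hyperpolarization in light. Labs differ on this, so in a flat mount you would compare voltage before and after adding 1 μM ACET, a kainate receptor antagonist that removes most of it. A solitary cell has lost that circuit. Leave ACET off the order, run your brightness series, and treat the light responses as intrinsic.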